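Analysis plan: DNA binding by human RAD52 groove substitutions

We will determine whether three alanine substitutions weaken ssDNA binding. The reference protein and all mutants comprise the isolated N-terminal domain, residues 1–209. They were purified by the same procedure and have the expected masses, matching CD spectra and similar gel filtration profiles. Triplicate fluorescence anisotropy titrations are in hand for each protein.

These curves arise as protein binds labeled DNA and slows its tumbling, so each reflects all the assemblies in the sample. With full-length RAD52, those can include open rings and more weakly binding closed rings, and C-terminal deletions can shift the balance. Such comparisons call for cation exchange and electron microscopy, followed by assays of matching forms. Findings differ among labs, so any later full-length preparations should be checked individually.

All proteins here are the isolated N-terminal domain, which forms only closed rings. The comparison is already between matching forms, and we will analyze the existing titrations directly.

We will fit each replicate with the same binding model and concentration convention, accounting for probe depletion if the probe is not well below Kd. We will inspect residuals and report each apparent Kd, along with its ratio to the reference and a confidence interval. Curves that do not approach saturation will yield lower bounds. A reproducible increase will be read as evidence that the substituted residue contributes to ssDNA binding by this domain.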